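A yeast geneticist would naturally assume that if the wild-type control works, a blank mutant lane means something. Take Chk1, a protein that runs more slowly on a gel once phosphorylated. A mutant can be phosphorylated so sparingly that its slow band is invisible beside a perfect control.

Now picture a rat eating a biscuit while you press its chin with calibrated bristles. Stop at the forces used for paws, and you might call the chin numb. Press harder, and it withdraws. Each test was scaled to an easy case, and reports the harder one as zero.

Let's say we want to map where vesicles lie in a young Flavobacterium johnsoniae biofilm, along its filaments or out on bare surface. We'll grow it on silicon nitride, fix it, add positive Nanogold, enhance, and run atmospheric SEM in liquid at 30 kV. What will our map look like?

Which are our easy cases? The cells and filaments, which will reassure us just as the wild-type lane does. The vesicles are our mutant, or our chin. They stay vague, probably because a surface label loads so little metal onto them. Our map will be too empty, and we may declare well-stocked regions free of vesicles.

With the rat you just push harder. Here, as with Chk1, where you enrich the protein and change antibodies, you need another kind of detection. To map or count vesicles, counterstain their lipid after the gold. Twenty minutes in 2% osmium tetroxide with ferricyanide puts metal into membranes. Twenty in 1% thiocarbohydrazide anchors a second coat of osmium, applied for thirty. Then build contrast with 2% uranyl acetate overnight in the cold and 0.4% lead citrate for two minutes, washing between baths and handling them in the hood.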